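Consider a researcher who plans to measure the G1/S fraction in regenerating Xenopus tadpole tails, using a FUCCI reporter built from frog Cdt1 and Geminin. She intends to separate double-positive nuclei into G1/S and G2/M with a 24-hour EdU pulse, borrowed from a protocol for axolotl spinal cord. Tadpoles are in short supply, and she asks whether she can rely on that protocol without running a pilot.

No, because both the need for the split and its timing depend on the system. A reporter can be double-positive at G1/S and again from G2/M through mitosis, so that color alone overcounts G1/S. Reports from different laboratories conflict, however, and she must look at her own tissue.

Her pilot should begin with DAPI. If early mitoses show only the Geminin color and double-positives have near-G1 DNA, conventional scoring suffices. If early mitoses show both colors, or some double-positives have doubled DNA, EdU is the first thing to try.

The pulse must span G2 plus M. That takes about 9 hours in axolotl spinal cord, but a day-long pulse in faster-cycling tissue could label daughters that then reach G1/S. Mitoses and most Geminin-only nuclei should be labeled, and Cdt1-only nuclei mostly unlabeled. She should try lengthening the pulse if mitoses lack label, or shortening it if many Cdt1-only nuclei have label.

With the timing settled, she should count mitoses separately, report labeled double-positives as probable G2/M, and score unlabeled ones as G1/S.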